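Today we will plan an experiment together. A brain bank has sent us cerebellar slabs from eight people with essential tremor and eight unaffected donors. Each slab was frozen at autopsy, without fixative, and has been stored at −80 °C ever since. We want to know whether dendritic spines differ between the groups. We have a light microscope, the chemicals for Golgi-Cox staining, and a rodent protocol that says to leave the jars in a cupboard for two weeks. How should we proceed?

The cupboard is where this experiment would go wrong. Thawed, unfixed brain digests itself quickly when warm, probably before the stain gets inside. At room temperature you might see only a quarter of the neurons that cold would give you, and you would lose spines too. Heating the jar to help diffusion makes matters worse.

So we stain in an ice-water bath for 30 days. Chill a solution of 1% each of mercuric chloride, potassium dichromate and potassium chromate. Thaw each slab only enough to trim it to 3 mm, and immerse it at once. Keep the sealed jars dark and the ice topped up. Put in fresh, chilled solution on days 1, 8, 15, 22 and 28. Finish with three days in 30% sucrose, then cryosection.

Why wait a month? Cold slows filling, and cell bodies appear well before spines and branches are complete. Even then, visible dendrites will be somewhat shorter. The evidence rests on few replicates, so check spines and branching in 100 µm sections from a spare piece.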